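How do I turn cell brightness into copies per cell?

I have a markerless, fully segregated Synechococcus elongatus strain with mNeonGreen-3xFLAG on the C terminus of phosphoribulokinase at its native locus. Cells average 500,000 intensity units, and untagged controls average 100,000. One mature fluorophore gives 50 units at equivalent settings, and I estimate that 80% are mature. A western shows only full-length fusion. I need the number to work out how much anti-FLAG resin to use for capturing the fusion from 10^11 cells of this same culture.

You have about 10,000 copies per cell, and the ordinary calculation is all you need.

An extra step comes in when someone uses a strain like yours to estimate the protein's abundance in wild-type cells. In S. elongatus, this C-terminal tag can lower abundance by roughly half, even with a scarless edit. For that purpose, one divides by the tagged-to-wild-type ratio, provisionally 0.5, although the evidence for that default is limited.

Your resin, however, will receive lysate from the very culture you measured. Whatever the tag has done to abundance is already included in your count. Doubling it would mean budgeting for protein that is not in the tube.

1. Subtract the untagged background, which accounts for the cells' own fluorescence. This leaves 500,000 − 100,000 = 400,000 units per cell.

2. Divide by the brightness of one fluorophore. You get 400,000/50 = 8,000 fluorescent molecules per cell.

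3. Divide by the mature fraction, giving 8,000/0.8 = 10,000 fusion molecules per cell. The dark molecules matter because they still carry FLAG and can bind the resin.

4. Confirm that the signal belongs to intact fusion, since free fluorophore would inflate the count. Your western covers this, provided the antibody would also recognize the released fluorophore.

5. Multiply by the harvest. With 10^11 cells, you have 10^15 molecules, and dividing by Avogadro's number gives about 1.7 nmol.

6. Divide 1.7 nmol by the resin's capacity in nmol per mL to get the minimum bed volume. If the supplier quotes capacity by mass, convert it using the molecular mass of their reference protein.

Add your usual excess of resin, because large proteins and complexes may bind less efficiently than the reference. Then blot the input and flow-through from a small pilot capture to confirm that you have used enough.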